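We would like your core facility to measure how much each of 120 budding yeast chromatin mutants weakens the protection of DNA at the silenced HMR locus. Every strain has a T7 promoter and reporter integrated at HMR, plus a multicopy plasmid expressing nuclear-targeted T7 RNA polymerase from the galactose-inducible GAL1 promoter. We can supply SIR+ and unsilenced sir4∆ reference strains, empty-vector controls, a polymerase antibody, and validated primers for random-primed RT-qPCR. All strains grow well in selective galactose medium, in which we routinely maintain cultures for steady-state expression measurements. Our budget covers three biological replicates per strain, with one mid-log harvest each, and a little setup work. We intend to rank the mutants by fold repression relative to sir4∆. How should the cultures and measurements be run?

The simplest course would be to grow everything in galactose as you usually do and harvest once, so I have considered whether that would measure protection.

Toxicity seems unlikely to interfere, because all the strains grow well. T7 transcripts lack normal capping and polyadenylation, but random priming detects them regardless. Host polymerase could transcribe the reporter when silencing fails, and your empty-vector controls will reveal that background.

Continuous exposure to abundant polymerase is harder to dismiss. GAL1 on a multicopy plasmid is a very strong source, and silent chromatin is dynamic, opening transiently and being rebuilt after replication. Over many generations, polymerase could exploit those openings, and its transcription might itself disturb the chromatin. Meanwhile, output from the open sir4∆ promoter could reach a ceiling. Either effect would pull SIR+ towards sir4∆ and squeeze your partial mutants together. This is a risk I infer from the design, but healthy growth and tight replicates would not expose it, and normalization could not restore the lost range.

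A short induction would probe chromatin that formed before the polymerase arrived. Its drawback is that chromatin mutants can induce GAL1 at different rates, so a slow inducer could look well protected. Your antibody lets us recognize those cases.

I would therefore spend the setup allowance on SIR+ and sir4∆, grown in selective raffinose and sampled about half an hour, one, two and four hours after adding galactose, alongside your usual long-term galactose cultures and empty-vector controls. We would choose the earliest time that gives SIR+ signal reliably above background with wide separation from sir4∆. Only if the long-term cultures preserve that separation would we revert to them.

For the screen, plan on three independent raffinose cultures per mutant, each given that fixed induction and harvested in mid-log, with both references in every batch. We would split each harvest between RT-qPCR and a polymerase blot, and rank fold repression among strains with comparable polymerase, flagging the rest. I am moderately confident this will resolve weak mutants better than steady-state growth.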